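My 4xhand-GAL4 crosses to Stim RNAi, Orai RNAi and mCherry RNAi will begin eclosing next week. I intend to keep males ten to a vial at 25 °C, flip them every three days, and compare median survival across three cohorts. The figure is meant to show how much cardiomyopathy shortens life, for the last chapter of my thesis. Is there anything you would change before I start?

Yes. Cut both wings off every male on the day he emerges, including mCherry controls and those that look normal, with matched anesthesia. These knockdowns also damage wings, probably because hand is active in wing hearts, and the flies may get stuck. Your current design could exaggerate the cardiac cost about 2.5-fold.

Report the clipped control median minus each clipped knockdown median. Evidence for the size of the inflation is limited, so keep winged groups alongside to measure it. Then check that tinC-GAL4, which leaves wings healthy, gives similar deficits to the clipped flies.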